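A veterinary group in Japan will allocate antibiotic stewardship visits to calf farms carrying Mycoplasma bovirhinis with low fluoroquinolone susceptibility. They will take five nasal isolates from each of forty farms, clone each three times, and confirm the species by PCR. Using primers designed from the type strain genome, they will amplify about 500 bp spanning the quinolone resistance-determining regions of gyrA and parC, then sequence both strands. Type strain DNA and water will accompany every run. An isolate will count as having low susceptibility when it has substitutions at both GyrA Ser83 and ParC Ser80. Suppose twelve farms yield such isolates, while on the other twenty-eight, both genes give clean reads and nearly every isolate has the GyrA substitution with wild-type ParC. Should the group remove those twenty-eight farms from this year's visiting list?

The twenty-eight farms should stay on the list for now, for a reason that comes from limited experimental evidence on this species and could not be read from these results. Japanese M. bovirhinis isolates commonly carry a second, divergent parC homolog, called parC′, which type strain primers miss. The Ser80 substitution often occurs only in that copy. Ordinary parC still amplifies and reads as wild type, so cloning, run controls and sequencing both strands give no warning.

Nearly all these isolates already have the GyrA change, so their classification rests on a ParC result that may be incomplete. The group should locate parC′ in field isolate genomes, design a separate primer pair giving about 500 bp across codon 80, and test every isolate from those farms. GyrA Ser83 together with a Ser80 change in either homolog should count as predicted low susceptibility.

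The role of parC′ rests on association, so enrofloxacin MICs should be checked in a subset that includes isolates altered only in that homolog and isolates predicted susceptible. The twelve visits can proceed meanwhile, and another farm should come off only when every homolog present in its isolates is wild type.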